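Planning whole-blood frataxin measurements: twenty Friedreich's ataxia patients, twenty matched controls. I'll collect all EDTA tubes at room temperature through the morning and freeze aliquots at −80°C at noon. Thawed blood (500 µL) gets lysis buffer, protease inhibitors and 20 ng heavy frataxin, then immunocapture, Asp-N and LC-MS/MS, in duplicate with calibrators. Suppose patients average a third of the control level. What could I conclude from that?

The step your heavy standard cannot correct is the morning on the bench, since any frataxin lost then is gone before spiking. During those hours, however, it is a stably folded protein inside intact cells, away from plasma proteases. EDTA prevents clotting and inhibits metalloproteases, and any removal of loosely bound iron won't alter the peptides you measure. To create your result, patient tubes would have to lose two-thirds more of their frataxin than control tubes, which is implausible over a few hours. Recording draw times and interleaving the groups is sufficient.

Freezing and thawing rupture the cells, but you analyse whole blood, so the released protein stays in the sample, and inhibitors arrive with the lysis buffer. From then on, the heavy protein shares losses to plastic and beads, incomplete digestion and ion suppression. Carried-over EDTA could inhibit Asp-N, which is a metalloprotease, but washing the beads removes it before digestion.

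Blood composition also matters, because red cells carry one frataxin isoform while platelets and leukocytes carry the mature mitochondrial form. Ordinary differences in cell counts could shift individual values, but are far too small to explain a threefold group difference.

You could conclude that these patients have substantially less whole-blood frataxin than their matched controls, about 67% less on average, consistent with reduced FXN expression in Friedreich's ataxia. Report the ratio with its confidence interval and state which isoforms your peptides cover. The result would not by itself establish the size of the deficit in heart or nervous tissue.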